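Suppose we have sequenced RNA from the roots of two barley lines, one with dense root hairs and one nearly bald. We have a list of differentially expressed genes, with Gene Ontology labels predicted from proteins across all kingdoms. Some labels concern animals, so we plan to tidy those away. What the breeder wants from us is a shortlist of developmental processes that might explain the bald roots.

Your shortlist depends on how you tidy. Epidermis development has been marked as absent from plants, yet its descendant, epidermal cell fate specification, is curated for root genes. Delete that branch and you may delete your answer. So work upward. Take the terms with experimental support anywhere in green plants, add plant-only terms, and include their ancestors. Read the annotations behind each taxon conflict, keeping real plant processes. Then move every prediction outside this set to its most specific allowed ancestor on each upward path. Now test enrichment, treating those replacements as hypotheses.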